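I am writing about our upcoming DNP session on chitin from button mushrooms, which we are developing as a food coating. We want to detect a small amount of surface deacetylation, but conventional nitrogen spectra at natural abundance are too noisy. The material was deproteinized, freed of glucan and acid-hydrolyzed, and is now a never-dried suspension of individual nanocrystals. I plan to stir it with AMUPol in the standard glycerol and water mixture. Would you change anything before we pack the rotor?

Your stirring plan is appropriate. Fungal samples cause trouble when the polymers are still assembled in intact mycelial walls. There, mixing can give no enhancement, probably because the radical cannot get close enough, and the remedy is 10–15 minutes of grinding in the radical solution. Your processing has already taken the wall apart. Individually dispersed nanocrystals have their surfaces exposed to the liquid, so I see no reason to add a grinding step.

Bring the suspension to 10 mM fresh AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume, counting the water already present. Keep the chitin content as high as you can while still mixing it evenly. Stir until uniform, fill a sapphire rotor and cool it to about 100 K.

As with any DNP sample, begin with matched carbon cross-polarization spectra with the microwaves on and off. Take the intensity ratio at the chitin anomeric peak near 104 ppm, and measure its buildup time to choose the recycle delay. A short nitrogen acquisition will then help you estimate how much averaging the weak amine signal needs.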